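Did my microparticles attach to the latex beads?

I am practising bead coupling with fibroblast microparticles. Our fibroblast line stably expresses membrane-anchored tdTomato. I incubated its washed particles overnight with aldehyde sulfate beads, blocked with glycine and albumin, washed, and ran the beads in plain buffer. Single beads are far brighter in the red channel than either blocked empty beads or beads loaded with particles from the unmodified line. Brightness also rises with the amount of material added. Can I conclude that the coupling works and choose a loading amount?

Yes, the straightforward reading is right. Fluorescent material from your particle preparation has attached to the beads and stayed there through washing.

The familiar false positive in bead assays arises during antibody staining. An antibody may bind the latex, or microparticles that lack its antigen, more strongly than the isotype does. In that setting you would test it on blocked empty beads and on particles from antigen-negative cells. Your particles brought their own tdTomato, and the beads went into the instrument without meeting a labelled antibody. That source of error is therefore absent, and your existing comparisons cover the autofluorescence of both beads and particles.

To choose the loading, gate on single beads and plot median red fluorescence against the amount of particle protein added, keeping bead number, volume and detector settings fixed. Pick an amount that is reproducibly well above background, near the plateau if you want fully loaded beads. Describe the readout as fluorescence per bead, since each bead can collect many particles, and carry on with your coupling protocol.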